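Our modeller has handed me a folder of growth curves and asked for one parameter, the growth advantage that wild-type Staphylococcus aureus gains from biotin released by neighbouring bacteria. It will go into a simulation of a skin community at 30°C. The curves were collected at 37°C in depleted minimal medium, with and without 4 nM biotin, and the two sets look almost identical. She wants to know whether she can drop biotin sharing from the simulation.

I cannot enter zero from these curves. Cells that make biotin may gain nothing from a supply at their optimum yet grow considerably faster with it at 30°C, so I could be deleting a real interaction.

I need to repeat both treatments at 30°C, allowing about 40 hours. Exponential-phase slopes of ln(blank-corrected OD) against time will give me growth rates, and the advantage is (supplemented rate/unsupplemented rate) − 1. Labs disagree about this effect, so I will confirm it in independent runs of our strain before sending her a value labelled with its temperature.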